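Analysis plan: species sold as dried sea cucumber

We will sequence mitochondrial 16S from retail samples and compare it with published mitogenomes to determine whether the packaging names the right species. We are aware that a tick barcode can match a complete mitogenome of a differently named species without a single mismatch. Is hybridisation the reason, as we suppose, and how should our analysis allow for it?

Barcodes from *Ixodes acuminatus* do match one nominal *I. ricinus* mitogenome exactly. Mitochondria acquired from another species remain possible, although an error in the record seems more plausible. No identity threshold excludes such a hit, so we will examine whether our own references hold up. We will align the amplicon region from samples, top hits and several independently identified records per candidate species, then build a bootstrapped maximum-likelihood tree. We will judge packaging only where sample and hit both cluster with the hit's named species and all plausible alternatives are represented. Other samples will be retained, provisionally named, for morphology and a second marker.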